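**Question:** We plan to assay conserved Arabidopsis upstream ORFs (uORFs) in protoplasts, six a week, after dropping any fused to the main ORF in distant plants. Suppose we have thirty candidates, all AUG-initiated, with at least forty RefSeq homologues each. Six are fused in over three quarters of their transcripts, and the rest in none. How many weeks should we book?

**Best answer:** Your schedule rests on an all-or-nothing exclusion, and those lose real cases that fall short of the ideal. In mass spectrometry, a fixed intensity threshold can erase the faint companion ions needed to work out a compound's mass.

Here the vulnerable candidates would be those fused in a minority of transcripts. Genuine regulatory uORFs can reach about a quarter, even across distant lineages, which is why the plant cutoff calibrated on known regulators is 0.3.

You have nothing in that range. Your six lie far above it, so the simple rule and the calibrated one give the same list. Drop them as planned and book four weeks for the other twenty-four.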